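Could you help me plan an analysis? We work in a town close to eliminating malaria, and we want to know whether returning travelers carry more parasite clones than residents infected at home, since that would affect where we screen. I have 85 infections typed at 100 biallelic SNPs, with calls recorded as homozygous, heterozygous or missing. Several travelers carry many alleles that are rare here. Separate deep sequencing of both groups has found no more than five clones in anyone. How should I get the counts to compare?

Use THE REAL McCOIL's categorical method with maxCOI set to 5, matching your sequencing, and M0 at 2. Extra headroom looks harmless, but samples rich in minor-allele or missing calls can receive very high estimates without a single heterozygous site. Your travelers could therefore appear multiclonal merely for carrying unusual alleles. List each estimate beside its heterozygous fraction. Because the evidence is from simulations, repeat the comparison under different caps and starting values. Distrust any difference driven by homozygous samples jumping upward, and lift the cap if heterozygosity in samples reaching it supports more clones.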